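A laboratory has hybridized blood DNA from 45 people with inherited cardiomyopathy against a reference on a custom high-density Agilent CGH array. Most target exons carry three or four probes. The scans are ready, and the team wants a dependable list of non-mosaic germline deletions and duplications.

**How do calls arise?** ADM-2 scores intervals roughly as |mean log2 ratio| × √(probe count) / noise, rewarding length as well as height.

**Why not raise the threshold to 8?** Real exon-sized variants often barely clear 6, while long, shallow artifacts can pass 8. You could lose half the true calls for little added precision.

**What works better?** Call at 6, keeping intervals with at least two probes and an absolute mean above 0.3. Require a third of the probes (two in three-probe calls) to reach +0.5 or −0.8, then inspect every profile.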